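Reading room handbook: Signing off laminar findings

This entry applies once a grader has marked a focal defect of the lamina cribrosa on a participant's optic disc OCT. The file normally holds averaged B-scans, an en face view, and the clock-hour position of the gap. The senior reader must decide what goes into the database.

1. Note whether the gap borders the sclera. Birefringent collagen there can shift light into a polarization that conventional OCT misses. The resulting dark band resembles disinsertion and survives averaging, neighboring slices, and en face review.
2. Obtain a dense volume with polarization-diversity detection, because recording two orthogonal channels recovers the missing light. A swept-source label does not guarantee this feature.
3. With balanced reference powers, reconstruct |E1 + E2|² and |E1|² + |E2|² from the complex channel signals. The former imitates conventional OCT, and the latter is independent of polarization.
4. Identify the marked gap in the former image before opening the latter. Otherwise, a wrong slice could pass for a vanished gap.
5. Compare identical slices, then the paired en face views. Reject a gap that fills in, since tissue is present. Accept one that remains as supporting a defect, provided no shadow explains it.
6. If step 2 is impossible, enter "suspected focal defect; birefringence artifact not excluded" and the scanner model. Tally these apart from central holes, which the artifact is not known to imitate.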